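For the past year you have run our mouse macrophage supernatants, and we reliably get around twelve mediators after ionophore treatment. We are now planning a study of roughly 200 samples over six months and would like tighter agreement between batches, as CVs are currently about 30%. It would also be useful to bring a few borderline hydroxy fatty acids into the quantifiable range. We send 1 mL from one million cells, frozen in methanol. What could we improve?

The biggest gain will probably come from adding internal standards at harvest and running a shared pooled QC in every batch. First, though, find where the 30% arises by sending aliquots of one pool for extraction on three separate days. If they agree within 10 to 15%, most of the variation comes from culture and stimulation. If not, we should work on extraction and calibration.

- Add the deuterated mix with the methanol, using one lot for the study, so it corrects for storage and extraction losses. Keep the methanol proportion fixed, store at -80°C and thaw only once.

- Make enough stimulated pool for the whole study, in single-use aliquots. Three or four per batch, alongside blanks and one calibrator stock, will let us track and correct drift.

- Fix the serum and M-CSF lots, cell age and density. Use single-use ionophore aliquots, time each well precisely, and normalize to DNA or protein from parallel wells.

- Balance experimental groups across culture days and analytical batches, and randomize injection order. A few large batches are preferable, provided the pool shows acceptable storage stability.

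For the borderline hydroxy fatty acids, I would try two to three million cells in the same 1 mL, with the final extract reconstituted in half the usual volume. Together these could give roughly four to six times the signal, though we should check suppression and peak shape. Stimulate in serum-free HBSS with calcium and include a cell-free blank, since concentrating will not help if background is the limit.

If that falls short, harvest cells and supernatant together, as some hydroxy fatty acids remain cell-associated. Adding 10 µM precursor fatty acid is another option if you want synthetic capacity rather than endogenous release. If your cells are polarized marrow-derived macrophages, brief ionophore can be a weak trigger, and three hours with 1% sterile-filtered Staphylococcus aureus-conditioned medium may yield more. This may not hold in every lab, so compare it with ionophore and an uninoculated broth control, check viability, and reserve one batch, as potency can vary. All three options change what you measure, so comparisons with last year would need bridging samples.

Pilot the changes before starting, aiming for QC CVs below 15%, or 20% near the quantification limit, then lock the protocol.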